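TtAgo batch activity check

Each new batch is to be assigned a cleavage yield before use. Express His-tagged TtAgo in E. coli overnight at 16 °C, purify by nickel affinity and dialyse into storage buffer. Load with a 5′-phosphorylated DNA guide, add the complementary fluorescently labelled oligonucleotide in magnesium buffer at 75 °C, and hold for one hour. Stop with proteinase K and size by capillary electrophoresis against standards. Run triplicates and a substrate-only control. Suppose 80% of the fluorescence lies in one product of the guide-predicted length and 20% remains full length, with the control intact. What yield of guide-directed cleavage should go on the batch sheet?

Capillary electrophoresis reports the size and amount of whatever still carries the fluorophore, without identifying what cut it. The intact substrate-only control excludes breakdown caused by heat and magnesium alone, but does not test other activities in the protein preparation.

Carried-over E. coli nucleases are the obvious candidate, since a single nickel step leaves some host protein. To change the result, however, they would have to cut a substantial share of the substrate at precisely the position specified by the guide. Most are rapidly inactivated at 75 °C, and any acting during warm-up would tend to produce ladders, multiple fragments or very short labelled products. Without active TtAgo, the expected trace would be intact or heterogeneously degraded substrate. One product of the predicted length, with all the remaining signal at full length, fits neither pattern.

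TtAgo can also emerge from E. coli carrying small DNAs acquired from the host or expression plasmid. These could occupy some enzyme and reduce its activity, but are very unlikely to direct cleavage at the same bond in this oligonucleotide. Any such reduction is properly part of the batch's measured performance. A no-guide reaction would formally document guide dependence, although the product's size already provides strong evidence.

With one label per molecule, substrate and product should give approximately equal signals per mole. Small differences in injection or dye environment are unlikely to alter an 80:20 split materially, and proteinase K releases bound DNA before sizing.

The batch sheet should therefore record 80% guide-directed cleavage in one hour at 75 °C, calculated as product fluorescence divided by product plus full-length fluorescence. The enzyme, guide and substrate concentrations and the buffer should accompany it, because this is an endpoint yield under those conditions and does not measure the fraction of TtAgo molecules that are active.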